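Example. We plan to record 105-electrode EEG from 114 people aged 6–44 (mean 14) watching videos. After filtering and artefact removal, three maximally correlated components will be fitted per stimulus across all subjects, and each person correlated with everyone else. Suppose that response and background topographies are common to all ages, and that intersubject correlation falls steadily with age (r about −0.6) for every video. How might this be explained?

Correlated component analysis finds electrode weightings that maximise covariance between people relative to covariance within them. Each weighting is a spatial filter, determined by how the shared response and the background activity are distributed over the scalp. A person's intersubject correlation (ISC) then measures how closely their filtered signal follows everyone else's over time.

With a mean age of 14, children and adolescents dominate the fit, so we might wonder whether the filters simply miss the adults' responses. That would require adults to have responses in different scalp patterns, or differently distributed background activity that the filters fail to suppress. Here both sets of topographies are common to all ages. A filter that captures a child's response also captures an adult's, and refitting on an age-balanced sample would recover much the same components. The fitting is therefore not a credible source of a correlation of −0.6, which corresponds to about 36% of the variance in ISC.

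The decline means that, with increasing age, a smaller fraction of the activity in these components follows the time course shared by the sample. Its appearance in every video points to a general developmental change more than a taste for particular content.

Several kinds of change could produce it. Young viewers may be driven strongly and uniformly by cuts, motion and sound, while older viewers allocate attention according to their own knowledge and interests, making their responses more individual. The stimulus-locked response may also become smaller relative to ongoing activity as the cortex matures. Finally, its timing may shift with age, so that older viewers match the mostly young group less well.

These explanations can coexist. Response amplitude and within-person reliability across repeated viewings would help separate weaker responses from more individual ones, while ISC among age peers would show whether adults share a time course of their own.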